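Can the test with the biggest effect be the worst at finding a small one?

I've been reading about bacterial CRISPR defences. An intact system blocks phage plaques spectacularly, but a weakened one may give no protection while still rejecting incoming plasmids. Probably the many rounds of infection behind each plaque overwhelm a partial defence. Judged by plaques, it is dead.

What I take from this is that success with a vigorous system says little about where a test stops detecting. Everything below that point gets the same score.

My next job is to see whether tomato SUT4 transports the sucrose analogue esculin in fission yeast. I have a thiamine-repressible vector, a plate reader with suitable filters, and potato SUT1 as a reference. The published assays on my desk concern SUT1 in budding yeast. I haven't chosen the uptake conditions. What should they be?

SUT1 is my intact defence, and conditions that flatter it could hide a low-affinity relative. I would then record a working tomato protein as inactive. The mechanisms differ, though. The CRISPR people need another assay, whereas my difficulty would probably be too few transporters holding substrate, so I can first try supplying more.

The specific warning comes from budding yeast, where the customary 1 mM esculin can leave functional potato SUT4 level with empty vector, and 8 mM at pH 5 reveals it. Reports are mixed even there, so I must check it for my protein and host. I'll run 1, 2, 4 and 8 mM at pH 5, confirming that it stays dissolved, with empty vector at every step. Any signal must fall with 20 mM sucrose, using glucose and sorbitol for comparison. If none appears, I'll try radiolabelled sucrose before calling the protein inactive.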